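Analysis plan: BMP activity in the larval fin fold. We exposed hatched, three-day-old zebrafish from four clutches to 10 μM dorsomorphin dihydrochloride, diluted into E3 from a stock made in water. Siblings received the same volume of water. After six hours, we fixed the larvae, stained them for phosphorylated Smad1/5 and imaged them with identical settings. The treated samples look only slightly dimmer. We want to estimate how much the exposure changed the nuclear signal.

The usual first step is to compare treated animals with their sibling controls, and that is the right analysis here.

A small response to this compound would need another check if it came from early embryos dosed inside their chorions. At 10 μM from late blastula, the water-dissolved salt moderately dorsalizes dechorionated embryos but is reported to do much less to intact ones. That rests on one laboratory's unquantified observation, though it is reason enough to remove chorions before such a treatment. Our larvae had already hatched when dosing began, so chorions cannot explain their response, and no extra group is needed.

We will code the images, outline nuclei in the same fin fold region, subtract background and calculate one mean intensity per larva. For each clutch, we will divide the treated mean by the control mean. We will average the four log ratios, calculate a 95% t interval and convert back to a fold change. If the reduction is small, we will report it as the effect of this dose and duration.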